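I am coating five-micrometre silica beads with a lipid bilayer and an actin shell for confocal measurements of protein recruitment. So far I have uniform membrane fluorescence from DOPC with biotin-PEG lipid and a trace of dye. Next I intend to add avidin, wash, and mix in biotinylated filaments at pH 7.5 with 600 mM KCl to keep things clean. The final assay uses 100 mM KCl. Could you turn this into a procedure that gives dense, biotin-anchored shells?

The most important change is to load your avidin beads at 50 mM KCl. Avidin is positively charged and pulls negative actin close enough for biotin to enter its pockets. At 600 mM you would weaken that pull and risk poorly covered beads, however strong the eventual bond.

1. Fix the linker and buffer as a pair. Use 50 mM KCl for avidin, or 0.5–1 M for native streptavidin, whose negative charge needs screening. Neutravidin works at 50 mM or 1 M and is preferable if low background is essential.
2. Use about 0.1 mol% biotin-PEG lipid. Prepare fluorescent, phalloidin-stabilised filaments with one monomer in six biotinylated.
3. Saturate the beads with excess linker to limit bridging, then wash away the free protein. Keep the membranes submerged throughout.
4. Block one portion with excess free biotin and carry it through all the remaining steps.
5. Add roughly 10–100 nM actin with a cut tip and mix gently for ten minutes. Repeat until rim fluorescence levels off, allowing for about two to five rounds. A concentrated dose tends to deposit tangles.
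6. Inspect the beads before washing. If free filaments surround bare beads, correct the salt before adding actin, going lower for avidin and higher for streptavidin. Free filaments around dense shells suggest saturation.
7. Wash gently with five to ten sample volumes at the loading salt.
8. Compare test and blocked beads at identical confocal settings. Bright shells alone do not prove biotin anchoring. If blocked avidin beads retain much actin, switch to neutravidin.
9. Transfer the beads into your 100 mM assay buffer and measure retention over the length of an experiment.

The evidence for these pairings is mostly qualitative, comes from flat membranes and does not establish biotin specificity. Intermediate salt is less certain, so check your beads at 50, 200 and 600 mM, each with a blocked control.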